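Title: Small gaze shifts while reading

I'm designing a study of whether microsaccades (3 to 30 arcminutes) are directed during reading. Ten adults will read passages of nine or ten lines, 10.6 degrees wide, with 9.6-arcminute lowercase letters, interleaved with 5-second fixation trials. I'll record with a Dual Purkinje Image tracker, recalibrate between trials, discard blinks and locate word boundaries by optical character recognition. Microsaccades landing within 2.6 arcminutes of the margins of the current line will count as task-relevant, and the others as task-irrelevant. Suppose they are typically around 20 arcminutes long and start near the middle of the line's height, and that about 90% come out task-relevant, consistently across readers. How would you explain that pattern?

The obvious reading is that microsaccades during reading run along the line of text, shifting gaze between nearby letters.

That would be undone if the scoring band were so generous that a movement in almost any direction stayed inside it, so it is worth calculating the chance rate. Taking the line as 9.6 arcminutes high, the band extends 4.8 + 2.6 = 7.4 arcminutes above and below its middle. A 20-arcminute movement starting there stays inside only if it points within about 22 degrees of horizontal, leftward or rightward. Uniformly random directions would manage that roughly 24% of the time. Even if ascenders and descenders doubled the line's height, the figure would be only about 42%. Landing on a neighbouring line does not help, since only the current line counts. For random directions to score 90%, the movements would have to be about 7.5 arcminutes long or less, far shorter than yours.

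The obvious reading therefore holds, because the layout and scoring rule cannot turn randomly oriented movements of this size into 90%. Your readers' microsaccades are strongly aligned with the line, typically moving gaze by a couple of letters, as would be expected if they make fine adjustments of gaze within the text. Report the 90% alongside the geometric chance rate, and score your fixation trials with the same band to show how much reading adds to the eye's usual horizontal preference.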